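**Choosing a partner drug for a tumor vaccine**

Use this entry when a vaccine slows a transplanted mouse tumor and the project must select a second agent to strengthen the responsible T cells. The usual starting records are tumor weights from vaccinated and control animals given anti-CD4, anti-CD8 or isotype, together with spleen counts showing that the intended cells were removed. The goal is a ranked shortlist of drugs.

1. Stain the actual challenge cells with each depleting clone before ranking anything. Tumors can display markers of other lineages, and an antibody that attacks them can make protective T cells appear useless. Spleen counts and isotype groups cannot rule this out.

2. Include Fc blocking, a viability dye and an isotype stain to control background, plus splenocytes to prove that staining works. Repeat on tumor from untreated animals, excluding host lymphocytes, since expression can shift in vivo.

3. For a positive tumor, repeat the depletion using a target knockout line. First establish that it grows, remains controlled by vaccination and shows no direct antibody effect. Do not simply dose earlier, because antibody lingers.

4. For a negative tumor, calculate protection as mean log weight in controls minus mean log weight in vaccinated animals. Protection under isotype minus protection under depletion gives the subset's contribution, provided depleted controls grow readily measurable tumors. This arithmetic cannot reliably correct for direct killing, which alters the burden facing immunity.

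5. Rank drugs using those contributions. Mark an apparently dispensable subset as undetermined until direct action is excluded, so that useful drugs are not discarded.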